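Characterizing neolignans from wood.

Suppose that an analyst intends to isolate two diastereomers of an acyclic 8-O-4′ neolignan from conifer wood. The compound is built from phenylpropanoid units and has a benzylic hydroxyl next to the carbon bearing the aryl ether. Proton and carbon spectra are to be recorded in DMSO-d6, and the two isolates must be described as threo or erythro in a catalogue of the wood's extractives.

The conventional rule gives the threo label to the isomer with the clearly larger coupling between the two oxygenated methines. It has exceptions. Acyclic 8-O-4′ dimers of resveratrol and pterostilbene give about 6–7 Hz in DMSO-d6 in either configuration. Those pairs are assigned from the two methine carbons, which differ between isomers by roughly 0.5–1 ppm, with the downfield partner regarded as threo by precedent. For the resveratrol-derived alcohols, acetone-d6 opens a coupling gap of about 1 Hz in favour of threo.

If the wood neolignans behave similarly, their DMSO-d6 couplings will be equally unhelpful. The essential step is therefore to test a closely related pair of independently established configuration. Record its proton and carbon spectra in DMSO-d6 with uniform conditions and referencing, then its proton spectra in acetone-d6. Note which measurements distinguish the isomers, and in which direction.

Treat the isolates in exactly the same way, and apply only a criterion that sorts the known pair correctly. Where no such pair is available, catalogue the configurations as tentative and pursue a crystal structure.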